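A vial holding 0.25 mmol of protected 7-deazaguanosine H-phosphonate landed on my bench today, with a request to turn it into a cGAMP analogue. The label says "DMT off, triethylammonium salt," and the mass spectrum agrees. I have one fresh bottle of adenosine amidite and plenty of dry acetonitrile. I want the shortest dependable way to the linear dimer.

Going straight to activator looks quickest, but I could end up with a suspension that no activator change rescues. The dichloroacetic acid step stays because, followed by pyridine, it can improve solubility.

My quantities are 3 mL dichloromethane, 45 µL water and 3 mL of 6% acid in dichloromethane. Ten minutes in, I add 0.36 mL pyridine, then remove solvent and co-evaporate with dry acetonitrile three times, omitting any workup. The residue should couple with 0.325 mmol amidite at 0.1 M without added activator. Generality is uncertain, so that bottle stays sealed until I see a solution.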